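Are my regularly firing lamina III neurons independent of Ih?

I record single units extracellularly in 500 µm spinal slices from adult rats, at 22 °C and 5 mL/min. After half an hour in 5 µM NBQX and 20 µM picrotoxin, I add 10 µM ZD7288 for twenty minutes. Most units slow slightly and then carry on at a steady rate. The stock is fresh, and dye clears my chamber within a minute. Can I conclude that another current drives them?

You cannot conclude that yet, because much of their Ih may still be working. Under your conditions, almost complete block can require 70–90 minutes. Dye clearance tells you about the bath, whereas the drug must reach buried cells. A steady rate is no reassurance either, since neurons can fire through partial block.

Repeat with baseline at minutes 0–10, synaptic blockers from minute 10 onward, and ZD7288 at minutes 40–130. Call a unit inhibited if its rate at minutes 125–130 is at most 20% of its rate at minutes 35–40. Run vehicle for just as long, and watch waveforms so that a lost unit is not scored as silent.

The ninety-minute figure comes from very few cells, so the best check is the current itself. Clamp some neurons at your depth, temperature and flow, stepping from −60 to −130 mV for 1.5 seconds. Follow steady-state minus instantaneous current, and use the exposure at which it levels off near zero.

Even late silencing falls short of proof, as ZD7288 can eventually affect other channels.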